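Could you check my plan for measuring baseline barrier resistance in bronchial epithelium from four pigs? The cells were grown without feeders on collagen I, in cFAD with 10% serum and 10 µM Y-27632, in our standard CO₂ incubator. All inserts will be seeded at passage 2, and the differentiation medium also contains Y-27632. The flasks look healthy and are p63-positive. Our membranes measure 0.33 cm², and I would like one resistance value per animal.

A value taken as soon as the inserts look confluent would describe an immature layer, and raw ohms would include the membrane and fluid. You need a blank-corrected time course, but your culture conditions can stay as they are.

Expansion in ambient oxygen becomes a concern when these cells are carried for something like 30 passages. They then tend to detach after airlift despite looking normal, which is why long expansions belong at 2% O₂. You are seeding at passage 2 with Y-27632 present, where expansion oxygen makes little difference. Use the cells and incubator you have.

1. Seed several inserts per pig at 200,000 cells/cm², which is 66,000 cells each. Prepare cell-free blanks with the same coating.
2. Leave the cultures submerged for two to four days, until they are confluent.
3. Remove the apical liquid and feed differentiation medium from underneath. Continue at ambient oxygen, 5% CO₂ and 37 °C, with the inhibitor included as planned.
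4. Measure two or three times weekly for at least three weeks. Add the same volume of warm medium to each apical surface, let the temperature settle, read samples and blanks, and remove the apical liquid afterward.
5. Multiply the difference between sample and blank ohms by 0.33 cm² to obtain Ω·cm².
6. Inspect for gaps and electrode scratches at each reading, and record the reason for any exclusion.
7. At the end, stain for cilia and for mucins to confirm that the values describe differentiated epithelium.
8. Average each pig's inserts on a day chosen beforehand, such as day 21. Report the four means with their time courses, treating the animal as the biological replicate.

Include passage number, incubator conditions and inhibitor use in your methods so that others can compare their values with yours.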